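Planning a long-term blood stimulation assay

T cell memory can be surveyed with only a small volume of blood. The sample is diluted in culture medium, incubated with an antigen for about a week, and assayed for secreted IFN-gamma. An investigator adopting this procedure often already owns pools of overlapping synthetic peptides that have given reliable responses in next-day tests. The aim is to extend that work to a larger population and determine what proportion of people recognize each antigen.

Use low-endotoxin recombinant protein, at 5 µg/mL, for week-long whole blood cultures, and reserve peptide pools for overnight tests or isolated mononuclear cells. Prolonged responses require a lasting stimulus, whereas short peptides are probably digested by blood proteases. A pool that performs well overnight may consequently produce little or no IFN-gamma by day seven, understating recognition. Because the evidence is limited and laboratories report mixed outcomes, first compare both forms of a familiar antigen at both durations in sensitized and unexposed donors. Peptide responses confined to the short assay suggest an artifact.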